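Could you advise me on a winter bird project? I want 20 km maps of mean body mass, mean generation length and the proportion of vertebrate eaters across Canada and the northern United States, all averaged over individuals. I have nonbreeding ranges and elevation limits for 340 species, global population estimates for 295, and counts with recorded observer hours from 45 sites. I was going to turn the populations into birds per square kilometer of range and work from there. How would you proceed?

I would make your first maps without the population figures, even though you want averages over individuals. Among wintering birds, local abundance tends to be almost unrelated to mass or generation length. There is little bias for your densities to correct, and they can add plenty of error by inflating locally uncommon species.

1. Clip the nonbreeding ranges by elevation and put all 340 species on an equal-area grid.
2. For each cell, take the plain species average of log mass and of log generation length. For diet, use the fraction of species that eat vertebrates.
3. Within each count site, check whether log abundance is associated with any of the traits.
4. Reserve well-separated sites and compute Σnt/Σn, where n is birds per observer hour and t is the trait, coded 0 or 1 for diet. Regress your mapped values on these.
5. Compare R² and slope with weighted versions, also restricting both to the 295 species. Switch only for metrics that improve. Vertebrate eaters may benefit from climate-based abundance models.

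Your mapped gradients may be less than half as steep as the observed ones. The supporting evidence is also limited and relies on imperfect counts, so let your own validation decide.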